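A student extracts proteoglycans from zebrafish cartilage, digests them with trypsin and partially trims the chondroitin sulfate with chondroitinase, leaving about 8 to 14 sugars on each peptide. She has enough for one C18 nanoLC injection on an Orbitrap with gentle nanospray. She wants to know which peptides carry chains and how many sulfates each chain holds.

**Does she need negative mode?**

No. Sulfate is fragile, but loss during gentle positive ionization appears limited. Switching polarity would waste time needed for weak precursors.

**Which spectrum gives which answer?**

HCD fragments identify the peptide but shed sulfate extensively. She should count from the intact MS1 precursor, subtracting the peptide, sugars and other modifications from its neutral mass and dividing by 79.9568.

**How can she check this, given the limited evidence?**

She should overlay chromatograms one sulfate apart. Separated peaks support real glycoforms, while exact tracking suggests source loss.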